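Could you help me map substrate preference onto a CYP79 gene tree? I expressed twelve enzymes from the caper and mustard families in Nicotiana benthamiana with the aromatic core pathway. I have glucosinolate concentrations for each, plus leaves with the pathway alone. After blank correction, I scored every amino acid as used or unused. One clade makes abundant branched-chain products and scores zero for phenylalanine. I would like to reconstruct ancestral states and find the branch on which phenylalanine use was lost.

Settle those zeros before reconstructing anything, because the scoring could have created the loss. Host benzyl glucosinolate can disappear when a strong CYP79 is expressed. In your productive clade, blank correction may therefore have removed product that the enzymes themselves made.

1. Rerun the candidates with pathway-only leaves and active controls of different specificity. Use CYP79D2 for benzyl background and CYP79A2 for 2-methylpropyl background. Hold downstream genes and each strain's dose constant, and quantify every product throughout.

2. Rebuild the matrix from uncorrected concentrations, keeping controls and detection limits alongside.

3. See whether the active controls reduce background. Keep subtraction only where it holds steady. Your large peaks will barely be affected, but calls within a few times background may change.

4. Express each contribution as max(0, M − B) to M, using the candidate mean M and pathway-only mean B. These bounds exclude sampling error and assume no stimulation of host production. Avoid recalculating against the active control. Suppression has only limited support, from very active enzymes, and your weaker ones may cause less.

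5. Score a significant excess over B as "used" and a match to B as "unknown." If benzyl persists with a productive candidate but disappears with a similarly active control, suspect weak use. Check for the oxime in microsomes supplied with phenylalanine alone, starting with the clade in question.

6. Repeat with the aliphatic core pathway before entering "unused" or ranking preferences. Both sets handle both classes, and switching can change a weak enzyme's leading product. Keep chain elongation genes in a separate, dose-matched treatment, since even a major product may disappear with them.

7. Now reconstruct the states, coding unknowns as ambiguous. Rerun with them all present and all absent. If the loss moves or disappears, your data do not yet locate it.

Label the trait as substrate acceptance in N. benthamiana with these pathways. It does not establish what the enzymes do in their own plants.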